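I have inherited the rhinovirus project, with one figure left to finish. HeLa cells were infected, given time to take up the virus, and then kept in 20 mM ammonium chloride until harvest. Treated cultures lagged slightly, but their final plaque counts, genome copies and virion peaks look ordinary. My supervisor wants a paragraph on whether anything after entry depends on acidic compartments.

Three readouts agree, which tempts me to say no. But they all come from cells that met the drug early. Those cells might have adjusted before replication took off, and the same 20 mM arriving mid-rise could still cut yield severely. I don't know how common that is, and adjustment is only a guess, so I need to test it.

First I'll locate the exponential phase on our own single-cycle curve. Separate dishes will get drug after adsorption, just ahead of that phase, at its midpoint, at its finish and on the plateau, closely spaced because sensitivity can be brief. Each gets a medium-change control and a common harvest. I'll compute log10(treated/control) for plaques and genomes, with samples taken at addition to separate stalling from loss.

If a later start inhibits more, I'll compare vesicle pH at that hour under long and fresh exposure, then try bafilomycin. The lag needs its own entry test, with cold binding, brief warming in drug and washout.

Today's paragraph will say that yield recovered under this schedule and the requirement remains unresolved.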